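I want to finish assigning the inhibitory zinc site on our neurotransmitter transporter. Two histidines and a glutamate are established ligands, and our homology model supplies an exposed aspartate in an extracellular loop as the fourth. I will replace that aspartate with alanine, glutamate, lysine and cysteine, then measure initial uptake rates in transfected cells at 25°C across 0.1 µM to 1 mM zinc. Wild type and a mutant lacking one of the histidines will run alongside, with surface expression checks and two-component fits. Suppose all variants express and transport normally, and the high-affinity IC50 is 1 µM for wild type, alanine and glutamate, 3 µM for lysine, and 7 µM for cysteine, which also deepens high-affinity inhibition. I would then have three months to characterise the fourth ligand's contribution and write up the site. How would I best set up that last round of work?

Alanine is the substitution I have to take most seriously, because it removes the carboxylate and leaves a side chain that cannot coordinate zinc. Losing a real ligand should weaken binding substantially, often tenfold or more, yet the IC50 stays at 1 µM. Glutamate could plausibly stand in for aspartate, but its tolerance tells me little when alanine does equally well. Provided the histidine mutant loses high-affinity inhibition, I know the assay can detect a broken site.

Could alanine be concealing a loss? An uptake IC50 depends on conformation as well as binding, so a mutation might remove a contact while favouring the state that zinc binds. But the two changes would have to cancel almost exactly, leave transport normal, and land on the same value as glutamate. I find that unlikely. Water or a neighbouring residue could fill the vacancy, but then the aspartate would be dispensable, and further uptake curves would have no contribution to measure.

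Lysine does not rescue the assignment. Reversing the charge costs only threefold, about 0.65 kcal/mol if IC50 tracks affinity, which a positive charge merely near the site could explain. Cysteine is more interesting, but its sevenfold shift cannot be due to losing the carboxylate, since alanine loses that too. Together with the deeper inhibition, it suggests that the thiol introduces something, perhaps a different coordination geometry or loop position. Labs have had mixed results on whether such substitutions alter inhibition at a position that does not contact zinc. Still, both effects fit a residue close to the site, and a homology model is too unreliable in a loop to establish more.

If I spent three months characterising this aspartate as the fourth ligand, I would probably be attributing properties created by my mutations to the native site. I am fairly confident it is not a required ligand, though I cannot say whether another residue or water occupies that position. I will therefore spend the round on a small alanine scan of other nearby potential ligands, keeping the same controls. Unless one selectively loses high-affinity inhibition, I will write up three established ligands, a probable neighbouring aspartate, and an unresolved fourth position.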